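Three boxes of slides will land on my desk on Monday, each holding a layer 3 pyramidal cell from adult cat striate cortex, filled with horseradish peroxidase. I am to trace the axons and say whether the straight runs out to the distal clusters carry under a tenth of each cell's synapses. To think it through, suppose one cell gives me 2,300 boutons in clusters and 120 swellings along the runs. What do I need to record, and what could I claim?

I need two columns from the start, because these swellings are not worth the same. Cluster boutons in this kind of cell almost always make synapses. Along the runs only about half do, and the others are mitochondrial bulges without vesicles. I won't see that difference down the eyepiece, so a raw count would exaggerate the runs' share.

I'll work at 100× and put in even the smallest swellings, since the figure of one half includes them. Then I'll hold the cluster weight at about 1 and slide the weight for the runs from 0.4 to 1.

For my imagined cell, the low end is 48 out of 2,348, about 2 per cent. The high end is 120 out of 2,420, about 5 per cent. Both are comfortably under a tenth. Only a cell whose range straddled a tenth would need serial electron microscopy, with samples of both compartments cut at 60 nm and scored for vesicles and postsynaptic densities.

On these numbers I'll answer yes and write down 48 to 120 synapses, or 2 to 5 per cent.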